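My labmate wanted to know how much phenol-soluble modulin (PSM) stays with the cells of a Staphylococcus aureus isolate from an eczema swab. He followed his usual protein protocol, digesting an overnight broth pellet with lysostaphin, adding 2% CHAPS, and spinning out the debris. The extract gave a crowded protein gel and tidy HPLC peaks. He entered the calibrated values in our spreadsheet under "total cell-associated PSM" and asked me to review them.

That heading should go. Despite releasing more protein, lysis before CHAPS extraction can recover less PSM than simply washing intact cells. Released proteins or lipids may drag the peptides into the discarded pellet, although that is untested.

He should vortex undigested cells from 5 ml of culture in 300 µl of 2% CHAPS for 10 minutes, spin at 20,000g for 5 minutes, and quantify the supernatant as extractable surface PSM. Because the evidence is narrow, he should measure his own shortfall with a split pellet. Subtracting wash from lysate will not give intracellular PSM.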